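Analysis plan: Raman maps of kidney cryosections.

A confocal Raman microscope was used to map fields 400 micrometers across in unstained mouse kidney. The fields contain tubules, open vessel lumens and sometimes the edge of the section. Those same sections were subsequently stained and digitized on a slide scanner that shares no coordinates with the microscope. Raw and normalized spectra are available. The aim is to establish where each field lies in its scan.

Both images will first receive a background label of 0. Raman background will be identified from tissue-band intensity before normalization, which can make empty pixels resemble tissue. Scan background will comprise pixels that are near white after the substrate color is subtracted in optical density. Remaining pixels will be clustered by k-means at equal pixel size.

Labeling alone is insufficient. Mutual information (MI) is blind to the meaning of labels on any instrument, so tubules falling on bare substrate can raise it and attract a field to partly empty areas. We will therefore select the position with the greatest restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI covers all labels, b is the proportion of pixels labeled 0 in both images, and m is the proportion labeled 0 in just one. Logarithms share a base, and the last term vanishes when b = 0. Starting at α = 0.25 discourages background mismatches without dictating which tissue clusters correspond.

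Support for this score comes from infrared imaging of other organs. We will check it here by overlaying vessels and glomeruli, requiring a small m, and varying α and the cluster counts.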